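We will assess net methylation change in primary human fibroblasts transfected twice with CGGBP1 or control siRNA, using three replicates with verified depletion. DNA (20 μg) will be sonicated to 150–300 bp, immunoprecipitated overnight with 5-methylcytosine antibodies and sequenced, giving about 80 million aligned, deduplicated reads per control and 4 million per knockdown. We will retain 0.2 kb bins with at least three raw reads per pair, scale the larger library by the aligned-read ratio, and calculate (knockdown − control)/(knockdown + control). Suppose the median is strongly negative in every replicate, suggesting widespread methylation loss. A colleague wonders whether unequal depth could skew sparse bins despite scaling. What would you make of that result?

Consider what identical methylation would produce. With roughly 15 million bins, you average five control reads and 0.27 knockdown reads per bin. The control alone usually satisfies your three-read filter, while roughly three quarters of bins at that coverage have no knockdown reads. Each scores exactly −1, because scaling shrinks the control count but cannot fill a zero. Enrichment concentrates reads and softens this, but even a bin with ten control reads is empty in the knockdown about 60% of the time. Every replicate shares the imbalance, so their agreement and verified depletion offer no protection.

The low knockdown yield could itself reflect less methylated DNA, but poor recovery or library preparation would look the same. Scaling by total reads also removes any uniform global change.

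Your colleague is right: a strongly negative median, quite possibly −1, is expected with no methylation loss, so I would not interpret it biologically. Thin one control to 4 million reads and run it against another full control to see the artefact. Then downsample to equal depth before filtering and use larger bins, or make deeper knockdown libraries. For net change, measure 5-methylcytosine by mass spectrometry or bisulfite sequencing.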